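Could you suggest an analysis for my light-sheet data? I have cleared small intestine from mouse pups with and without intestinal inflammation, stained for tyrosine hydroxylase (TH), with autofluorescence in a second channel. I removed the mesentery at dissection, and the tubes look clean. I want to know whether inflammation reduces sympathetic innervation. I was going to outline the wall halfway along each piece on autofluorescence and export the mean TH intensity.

Before outlining anything, establish that the whole wall is there. The outer muscle can peel off and carry the myenteric plexus with it, leaving a tube that looks intact by eye and nearly so in micrographs. You would take submucosa for the outer surface and could read lost tissue as lost innervation.

Have someone code the files, then work as follows.

1. Build 3D surfaces of each entire segment from both channels, for example with Surfaces in Imaris.
2. Turn the model through every side, looking for steps or patches where muscle stops. Separate colors for the layers help.
3. Display TH and confirm both the myenteric and submucosal plexuses, checking doubtful areas in slices. Keep faint areas with intact layers, since they may be your effect.
4. Retain only complete wall, and drop segments that have none.
5. Remove axon bundles that you can follow in from outside. They inflate the mean, can persist after the mesentery is removed, and slip into outlines drawn with TH hidden. Avoid a brightness cutoff, which could erase plexus too.
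6. Remove lumen and mucosa, whose contents and dopaminergic cells can add nonsympathetic signal.
7. Apply this mask to the original TH channel and divide summed intensity by mask volume.

Inspect the finished masks in 3D, compare the fraction excluded between groups, and see whether slightly different boundaries alter your answer. These exclusions rest mainly on anatomical reasoning, and neither bias has been quantified, so also measure without trimming.

Use matching intestinal positions and process the groups together, because position can shift brightness about twofold and batch can shift it substantially too. Finally, dimmer staining may mean less enzyme per axon. Measure fiber length in the same mask before concluding that there are fewer fibers.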